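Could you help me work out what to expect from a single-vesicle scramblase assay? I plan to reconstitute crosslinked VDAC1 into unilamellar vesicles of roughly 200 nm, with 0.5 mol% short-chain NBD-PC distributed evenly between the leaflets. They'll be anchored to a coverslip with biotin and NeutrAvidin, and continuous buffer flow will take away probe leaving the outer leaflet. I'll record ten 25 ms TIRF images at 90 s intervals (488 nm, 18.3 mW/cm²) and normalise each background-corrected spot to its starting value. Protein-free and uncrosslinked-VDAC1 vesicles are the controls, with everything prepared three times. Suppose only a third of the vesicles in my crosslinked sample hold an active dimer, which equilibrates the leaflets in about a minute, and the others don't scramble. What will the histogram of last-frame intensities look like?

The obvious expectation is two peaks. Taking the first frame as the start of washout, a vesicle that cannot scramble loses its outer-leaflet probe and keeps the inner half. A vesicle with an active dimer keeps delivering inner probe to the outside, where the flow removes it. Ten frames span 13.5 minutes, which is ample for a one-minute equilibration to drain it almost completely.

Photobleaching could undo this reading, since NBD is not very photostable and a bleached vesicle looks like an emptied one. It would have to destroy a substantial fraction of the dye, though, and your total exposure is only 0.25 s at 18.3 mW/cm², or about 4.6 mJ/cm². With an absorption cross-section of roughly 10⁻¹⁶ cm², that is around one excitation per molecule over the whole experiment, or a few with TIRF field enhancement. A dye molecule typically survives thousands of excitations or more, so the loss is negligible. Your protein-free vesicles receive the same dose and should hold a flat plateau after washout.

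The two-peak prediction therefore holds. About two-thirds of the spots will cluster near 0.5 of their starting intensity, and about one-third will cluster near zero, with few in between and some broadening from measurement noise. The sample mean will be roughly 0.33. Protein-free vesicles should give just the peak near 0.5, as should uncrosslinked VDAC1 to the extent that it stays inactive.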